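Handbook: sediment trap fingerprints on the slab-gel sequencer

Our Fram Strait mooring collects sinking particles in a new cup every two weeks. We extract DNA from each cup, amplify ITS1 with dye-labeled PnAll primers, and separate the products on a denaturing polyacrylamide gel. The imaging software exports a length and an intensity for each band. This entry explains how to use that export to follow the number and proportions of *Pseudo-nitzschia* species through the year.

Identify bands before counting them. Although described as genus-specific, PnAll primers also amplify *Fragilariopsis oceanica*, a common Arctic diatom. Its 190 bp product falls within the *Pseudo-nitzschia* size range on a gel just as it does in a capillary.

1. Run sequenced products alongside the samples, correct for the sizing offset you measure, and bin at 1 bp. Wider bins can merge different taxa.

2. Assign each band to one of three groups. This step matters most, because it decides what enters every calculation.
   - The targets are *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). The last two run 1 bp longer than their sequences predict, and *P. australis* also gives 150 bp. Verify this Alaskan list for Fram Strait.
   - The 190 bp band is *F. oceanica*.
   - All other bands stay unassigned, even to genus, because other polar genera may amplify.

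3. Count the target species, taking *P. seriata* once because its two bands are genotypes. Add unassigned bands only for an upper estimate. Counting 190 bp would double the richness of a cup holding one true species.

4. Divide each target's intensity by the summed target intensity in its lane. If *F. oceanica* supplies half the signal, using the whole lane halves every proportion. For lanes without targets, record zero richness and undefined proportions.

5. Report *F. oceanica* and unassigned bands separately as shares of the whole lane, so that a pulse of sinking ice algae is not mistaken for a change within *Pseudo-nitzschia*.

6. Repeat step 4 with unassigned bands in the denominator, since some may be targets, and sequence any that alter the seasonal pattern. Also sequence common bands at the outset and periodically.

These proportions describe amplified ITS1 copies. They have not been validated against cell counts, so compare them with microscopy before discussing cells.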